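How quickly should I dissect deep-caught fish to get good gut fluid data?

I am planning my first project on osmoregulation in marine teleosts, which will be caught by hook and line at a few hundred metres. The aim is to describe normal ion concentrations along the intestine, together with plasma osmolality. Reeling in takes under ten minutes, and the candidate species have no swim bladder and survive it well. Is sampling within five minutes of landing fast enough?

No dissection is fast enough, because the fluid can change before landing. The ascent apparently drives seawater into the gut, swim bladder or not. That adds NaCl and dilutes Mg²⁺ at the front, leaving a profile easily mistaken for progressive absorption.

Take your resting values from recovered animals instead. Move most of the catch directly into aerated seawater at bottom temperature, and dissect a few on deck to show the effect of capture. Allow roughly nine days to seven weeks of quiet holding. Nobody knows the minimum, so spread out your sampling dates and look for a plateau. Stop feeding and handling at least four days before each date.

In both groups, take blood, euthanise, note any food, and collect fluid by segment, removing solids. Test group, segment and their interaction, allowing for repeated samples per fish.

Resting gut fluid should be close to plasma in osmolality, so distrust an anterior sample about 100 mOsm/kg above it. When you write up, acknowledge that tanks do not reproduce the pressure at depth.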